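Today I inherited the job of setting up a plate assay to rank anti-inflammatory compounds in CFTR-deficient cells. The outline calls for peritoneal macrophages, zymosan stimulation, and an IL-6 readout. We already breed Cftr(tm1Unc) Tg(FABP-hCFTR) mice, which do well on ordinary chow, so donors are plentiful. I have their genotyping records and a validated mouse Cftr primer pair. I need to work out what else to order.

My first concern is the reason these mice thrive. They carry human CFTR to protect the gut, and that transgene is also expressed in their marrow-derived and alveolar macrophages. I do not know that peritoneal cells do the same, or that the protein works, but I could end up ranking compounds in cells that have CFTR. Our mouse primers would never warn me.

The main purchase is therefore a null line with no rescue construct, bred to give wild-type littermates. Rebuying our present strain is unlikely to help, since the expression is not peculiar to one colony.

Next I need to qualify the peritoneal macrophages. I will check that our primers target the disrupted region, add a human CFTR assay, and run both on DNase-treated RNA. Wild-type macrophages and a CFTR-expressing human epithelial line will show that each assay works, while omitting reverse transcriptase will expose DNA carryover. I also need an antibody reactive with both species. Screening starts only once the cells prove negative for CFTR from either source.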